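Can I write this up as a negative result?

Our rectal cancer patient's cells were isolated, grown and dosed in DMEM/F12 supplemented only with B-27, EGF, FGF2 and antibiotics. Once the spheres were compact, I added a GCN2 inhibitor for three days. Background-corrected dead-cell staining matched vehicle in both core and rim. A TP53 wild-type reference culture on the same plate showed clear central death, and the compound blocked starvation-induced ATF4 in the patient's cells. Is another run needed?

Yes, you can write it up, and you do not need another run. A negative like this needs repeating when the medium contains Y-27632, the ROCK inhibitor often used to keep tumoroids alive. It can hide the core death caused by GCN2 inhibition, so one would compare drug and vehicle with and without it. Your cells never received it, which leaves nothing to wash out.

Use your existing comparison and report "no killing detected after 72 hours at this concentration", giving the medium. Your reference culture shows that the assay detects death, and the ATF4 result shows that the compound is active. Add the patient's TP53 status if you have it, because this response appears to depend on working p53.

Rich medium is no objection, as a compact sphere makes its own nutrient gradient. Removing glutamine would be exploratory, with either killing or protection possible.

Findings on GCN2 are limited and vary between labs, so check each new culture against that reference before generalising.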